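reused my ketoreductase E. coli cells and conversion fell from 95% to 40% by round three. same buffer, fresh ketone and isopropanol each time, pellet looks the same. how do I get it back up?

Your cells have most likely lost their cofactor. Isopropanol makes the membranes leaky, so NAD(P)H washes out each round while the pellet looks unchanged. Add 0.2 to 0.5 mM NAD+ or NADP+, whichever your enzyme uses, to every cycle. The cheaper oxidised form is fine because isopropanol drives its reduction.

The next suspects are product and acetone carried over in the pellet, then enzyme that has leaked out or been inactivated. To tell them apart, split some used cells into three equal 1 mL reactions. Leave one untreated, add cofactor to the second, and wash the third twice with buffer before adding cofactor. Run the same wet weight of fresh cells alongside, and compare conversion at 30 to 60 minutes, since an overnight endpoint can hide rate differences.

- If cofactor alone restores the rate, keep supplementing and reduce the dose until conversion starts to slip.
- If washing helps further, carryover is contributing. Wash between rounds, and vent or gently sweep the headspace if your ketone isn't volatile, since removing acetone pulls the equilibrium forward.
- If neither helps, you have lost active enzyme and need fresh cells. Protect the next batch by running at 25 to 30 °C, trying 5 to 10% isopropanol and adding the ketone in portions. Include 1 mM magnesium chloride if yours is a Lactobacillus enzyme that needs it.

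Weigh the drained pellet each round too, because handling losses are hard to see. Stop each cycle as soon as conversion levels off, and store the cells cold in solvent-free buffer between runs.

If you need material now, add cofactor and fresh cells to the stalled reaction. For routine use, replacing about a third of the cells each round is a reasonable starting point. Alginate immobilisation can extend their life, though it won't retain cofactor. At bench scale, it is often less work to freeze one large batch in portions and use each twice.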